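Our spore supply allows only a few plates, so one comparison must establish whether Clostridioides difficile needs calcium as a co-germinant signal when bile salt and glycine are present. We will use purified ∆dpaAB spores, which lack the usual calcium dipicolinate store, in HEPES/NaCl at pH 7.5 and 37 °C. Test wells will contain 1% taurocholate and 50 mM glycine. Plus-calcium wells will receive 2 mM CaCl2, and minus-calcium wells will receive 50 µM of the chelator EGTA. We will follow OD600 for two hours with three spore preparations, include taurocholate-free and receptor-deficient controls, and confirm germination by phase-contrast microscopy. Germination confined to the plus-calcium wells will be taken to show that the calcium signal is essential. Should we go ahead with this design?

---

A fall in OD600 reports loss of spore refractility, which comes after signal recognition, protease activation and cortex digestion. A flat trace could reflect a block at any of those steps, so it matters what else could keep your minus-calcium wells flat.

Spores without calcium dipicolinate start out less refractile, so their OD drop is small and could be missed. Your microscopy offers a separate check, and the plus-calcium wells show what a response looks like. Spontaneous germination is also covered, since it would appear in the taurocholate-free and receptor-deficient controls.

Could there be too little chelator? EGTA binds calcium tightly at pH 7.5, so 50 µM should absorb low micromolar contamination. Heavier contamination would tend to permit germination in both arms, which would not lead you to declare calcium essential.

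The more serious concern is that EGTA may do more than withhold a signal. Your arms differ in both calcium and chelator. EGTA can compete for calcium already bound to the spore, and it binds zinc and manganese more tightly still. Deleting dpaAB removes the bulk store, but need not remove metals that stabilise proteins or support the cortex-degrading machinery. A spore could therefore sense taurocholate and glycine perfectly well, yet stall downstream. Your controls are all expected to stay dormant, so none would expose this, and microscopy would simply confirm the stall. Rescue with excess calcium would not settle it either, because that could restore a structural ion as readily as a signal. I am sure of the ambiguity, though less sure that such inhibition will occur.

I would change the design before spending the spores. Make the main minus-calcium condition taurocholate and glycine in low-calcium buffer without EGTA, and measure its residual calcium. Germination there, with negligible calcium present, would argue against an essential signal, while failure reversed by adding calcium would support a requirement under these conditions. Failure in EGTA alone cannot establish it.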